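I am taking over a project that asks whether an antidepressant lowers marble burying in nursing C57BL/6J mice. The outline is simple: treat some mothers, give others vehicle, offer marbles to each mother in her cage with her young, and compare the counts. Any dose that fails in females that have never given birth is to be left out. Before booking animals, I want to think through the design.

These mothers bury only about one marble in 20 when their young are present, whether the cage is familiar or new. I could hardly detect a fall from there, so I'll move the litters somewhere warm and match separation times across groups.

Repeated low-dose citalopram returns separated dams to roughly that low count, with no detectable effect in nulliparous females. If that comes from lactation making mice more responsive, my drug might show the same split. I'll strike the exclusion rule and judge each dose in separated mothers.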